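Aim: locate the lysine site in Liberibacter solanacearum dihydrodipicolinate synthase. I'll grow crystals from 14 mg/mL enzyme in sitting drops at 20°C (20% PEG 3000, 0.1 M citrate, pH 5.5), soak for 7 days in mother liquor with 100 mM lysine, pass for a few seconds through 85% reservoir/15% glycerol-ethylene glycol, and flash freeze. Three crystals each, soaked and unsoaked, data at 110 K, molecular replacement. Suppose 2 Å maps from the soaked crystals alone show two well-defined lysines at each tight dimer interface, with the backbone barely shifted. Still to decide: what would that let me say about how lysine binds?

Let's follow the lysine from the drop to the map. It starts at 100 mM, far above the micromolar to low millimolar concentrations at which sensitive forms of this enzyme typically respond. It has seven days to travel through the solvent channels, ample for such a small molecule. Even if the crystal and the low pH weakened binding to 10 mM, we'd still fill about 90% of the sites.

Next comes the cryoprotectant, which contains no lysine, so some could leave. Are we then averaging bound and empty enzyme? A few seconds may strip some ligand near the surface, but a loss large enough to undermine the pose would leave weak, broken density. We instead have two well-defined molecules at each interface. Refined occupancies and B factors similar to those of neighbouring residues would confirm that the loss was small.

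Could the density be something else, or could lysine have settled somewhere incidental? Citrate, PEG and cryoprotectant are also present in the unsoaked crystals, which lack it, and at 2 Å we can recognise lysine's shape. A concentration this high can fill weak sites, but a reproducible pair at the tight dimer interface matches the known allosteric site in this enzyme family.

Finally, the lysine arrives at a protein already packed into a lattice. Crystal contacts could restrain a movement that occurs in solution, and freezing hides changes in flexibility. That is a real limit on interpreting the still backbone, but it is unlikely to create a false pocket.

So we can say that lysine binds as a pair at each tight dimer interface, in the expected allosteric pocket, and we can describe its pose, its hydrogen bonds and any side-chain adjustments from omit maps. We can also say that this binding needs no large backbone rearrangement in this crystal form. Affinity, cooperativity and the mechanism of inhibition would need solution measurements, with co-crystallisation useful if we wanted to argue that larger movements never occur.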